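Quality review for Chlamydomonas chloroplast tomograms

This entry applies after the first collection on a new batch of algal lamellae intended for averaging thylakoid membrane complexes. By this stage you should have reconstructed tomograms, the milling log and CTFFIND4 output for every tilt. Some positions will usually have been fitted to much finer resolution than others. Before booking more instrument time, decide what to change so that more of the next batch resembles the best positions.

1. Select each series' untilted view relative to the lamella, because tilting lengthens the beam's path through it.
2. Log the score and fit resolution separately. Extra exposure is the tempting fix, but across roughly 1–9 e⁻/Å² it improves the score while hardly extending the fit.
3. Graph fit resolution against local thickness measured in the tomograms. Thickness is the better predictor, probably because different depths have different defocus and their outer Thon rings cancel.
4. Mill to the thickness at which the graph meets your requirement, or target thinner regions. This is the change most likely to help. About 180 nm is a provisional upper limit for averaging.
5. Keep 3° increments, since coarsening them to concentrate dose makes patch tracking worse.
6. Remeasure thickness and fit resolution in the next batch, because the relationship is a correlation and may differ in algae. Match thickness in any dose comparison, or a thin lamella could make its exposure setting look good.

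High tilts and exposures under 1 e⁻/Å² may respond differently to dose, so check those separately.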